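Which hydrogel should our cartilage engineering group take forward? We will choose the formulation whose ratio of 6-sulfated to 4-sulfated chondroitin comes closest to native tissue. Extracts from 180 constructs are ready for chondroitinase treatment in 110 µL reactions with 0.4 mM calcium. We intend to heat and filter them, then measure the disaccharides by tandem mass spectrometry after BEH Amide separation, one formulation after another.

Start with how the ratio arises. Two isomers produce true areas A and B. If a fraction f of each falls into the other's integration window, you measure

R = [(1 − f)A + fB] / [(1 − f)B + fA].

In this simple model, growing overlap pulls R toward one, so a hydrogel could win through its place in the queue. You need f to remain small.

Calcium-containing digests are reported to erode BEH Amide resolution rapidly when EDTA is left out. A heat stop leaves that problem untouched, and free calcium crosses ultrafilters. It follows that you should bind it once the enzyme has finished:

1. Supply 2.5 mM EDTA using digest volume × 2.5/(stock mM − 2.5), here 10 µL of 30 mM stock. Confirm that this exceeds calcium and magnesium, including any from the gels.
2. Seal, heat for 10 minutes at 95 °C, and spin down.
3. Ultrafilter with 30 kDa regenerated cellulose, then dilute twofold with acetonitrile. Polyethersulfone and polypropylene plates risk adding PEG-like background.

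This precaution has thin evidence behind it. Validate it for your extracts, and rank formulations only if a repeatedly injected pool keeps its resolution and ratio.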